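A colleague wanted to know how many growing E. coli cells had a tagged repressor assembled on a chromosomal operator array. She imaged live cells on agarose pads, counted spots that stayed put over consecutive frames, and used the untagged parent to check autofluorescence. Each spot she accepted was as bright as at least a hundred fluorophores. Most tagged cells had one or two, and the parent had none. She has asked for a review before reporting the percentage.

Her count is sound. Untagged cells are an inadequate baseline when foci are faint, within reach of a few molecules, because unfused fluorescent protein can then give apparently immobile spots of its own. How often this happens varies between labs, so anyone counting such spots should check a fluorophore-only strain.

Her spots, however, each contain a hundred or more fluorophores, and that faint background cannot pass such a threshold. She should divide the number of cells with spots by the number scored, keep the threshold fixed, and report the mean and spread across independent cultures.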